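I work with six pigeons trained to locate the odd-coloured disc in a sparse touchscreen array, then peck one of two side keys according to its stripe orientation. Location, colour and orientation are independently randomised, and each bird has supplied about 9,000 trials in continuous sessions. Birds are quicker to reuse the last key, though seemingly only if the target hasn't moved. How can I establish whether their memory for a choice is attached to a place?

Your birds may carry over several choices, and the latest cannot speak for the rest. In people, older responses may help at new locations when the immediately preceding one does not. Support for that is slight and may not extend to pigeons, so test it directly.

1. Before filtering, label eight preceding trials for key match, R_k, and colour match, each as ±0.5. Record target separation, d_k, and whether the current target's spot was then a target, distractor or blank.
2. Model latency using all lags together, including key match, spot history, their interaction and colour, with bird-specific effects.
3. Estimate the moved-target benefit at lag one and averaged over lags 2–5, fixing that window now. Test their difference. Strict attachment requires both benefit intervals to exclude a meaningful saving.
4. Replace the key terms with Σ R_k × λ^(k−1) × g(d_k), with retention λ between zero and one. Fit each bird by maximum likelihood with g constant, nonzero only at zero separation, or exp(−d/σ), and compare AIC.
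5. Predict withheld sessions and overlay predicted and observed lag curves, because even the winner can mistime transfer.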